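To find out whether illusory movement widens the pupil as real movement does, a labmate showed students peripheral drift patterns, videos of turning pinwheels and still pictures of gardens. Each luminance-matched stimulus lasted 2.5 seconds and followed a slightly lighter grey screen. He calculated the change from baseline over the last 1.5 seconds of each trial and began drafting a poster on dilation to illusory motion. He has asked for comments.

The poster's claim needs checking against the second he left out. Pupil responses can become category-specific at around 350-500 ms, when illusions may trigger a constriction that starts reversing near one second. Viewed only afterwards, that recovery can pass for ordinary dilation.

He should rescore every condition as mean change from baseline over 0-2.5 seconds and display the full time courses. He should also regress diameter on time across approximately 400-650 ms, comparing slopes within students. Falling diameter for drift patterns alongside rising diameter for pinwheels would show different responses, however alike their endings. The poster should say whether the two scoring windows agree.

Explaining a dip takes more work. He needs rearranged patterns that abolish the drift while preserving luminance, colour, shapes and, ideally, contrast and spatial frequency. Motion ratings collected afterwards would let him compare students who did and did not see a given image move, provided their fixation was equally stable. Support for a perceptual cause is still slim, and the timings need verifying on his monitor.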